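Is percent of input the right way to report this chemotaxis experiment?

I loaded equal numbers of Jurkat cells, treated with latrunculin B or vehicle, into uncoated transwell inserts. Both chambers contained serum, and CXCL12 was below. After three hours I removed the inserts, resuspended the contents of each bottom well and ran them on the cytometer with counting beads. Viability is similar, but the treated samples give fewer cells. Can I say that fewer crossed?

Best answer: Your counts arise when suspension cells pass through the pores and fall into the medium below. Falling off causes trouble when adherent cells are scored by staining the membrane alone, particularly after a day or more in serum, because anything in the lower well goes uncounted. You sampled the lower well itself, which is where Jurkat cells end up. Go ahead and calculate 100 × recovered cells ÷ input cells, using the bead-corrected totals. Yes, you can report that fewer treated cells crossed.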